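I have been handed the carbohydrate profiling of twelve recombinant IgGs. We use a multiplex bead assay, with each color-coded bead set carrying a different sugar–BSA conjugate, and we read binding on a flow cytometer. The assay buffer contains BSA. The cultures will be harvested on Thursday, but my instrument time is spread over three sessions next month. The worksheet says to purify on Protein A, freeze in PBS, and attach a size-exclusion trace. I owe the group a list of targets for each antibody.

What catches my eye is that the worksheet has me freezing in PBS with nothing added. That can damage IgG so that it binds a few conjugates it previously ignored. The damage is in the antibody, so using beads instead of slides gives me no reason to feel safe. Nor does the trace, which can stay clean despite it.

I need to protect the samples from the start. I will keep the acid elution brief, neutralize at once, and run preparative size exclusion where yield permits. An IgG against a known protein will go through all the same handling. I will then measure concentrations and hold back unfrozen portions to run as early as I can.

Which stabilizer should I use? Either 0.2 M trehalose or 1% BSA would do. My buffer already contains BSA, and I am not labeling these antibodies, so I will add one volume of 10% BSA to nine of sample and multiply the concentrations by 0.9. Absorbance readings and traces must come first, because albumin would obscure both. I will snap-freeze 20 µL aliquots for −80 °C storage and thaw a new one in water for each session.

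Next, I need a quality check within the assay. Dinitrophenylated BSA and a Kdo trisaccharide attract freeze-damaged IgG on slides, but that knowledge comes from one platform and may not transfer. I will compare fresh control antibody with portions that I have repeatedly frozen without stabilizer or briefly acidified. Any bead set that gains signal goes on my watch list. Comparing stored samples with their unfrozen references will tell me whether the protection worked here.

I will believe binding across related sugars more readily than binding that follows charge, requires one linker, or appears in the control. Antibodies that hit only my watch list get set aside, with preparative size exclusion or fresh expression for important ones, since they could be real. Reported targets will need independent confirmation.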